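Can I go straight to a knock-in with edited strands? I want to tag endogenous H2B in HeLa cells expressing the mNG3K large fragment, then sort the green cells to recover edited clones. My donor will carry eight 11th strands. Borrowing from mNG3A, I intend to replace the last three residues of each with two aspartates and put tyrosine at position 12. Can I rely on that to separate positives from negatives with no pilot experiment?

Yes, you are right to avoid native repeats, because mNG3K amplifies poorly. And yes, redesign works for mNG3A: its best stably expressed eight-copy array is around ninefold brighter than the native equivalent, and the redesigned strand gives usable labels in HeLa and MDCK cells.

That benefit has not been established with mNG3K, however, and your design is just one of four candidates. A dim array could leave correctly edited cells inside the negative gate, where you would discard them.

Make eight-copy H2B constructs with the Asp-Met-Met tail removed from all repeats. Cross the two endings, one or two aspartates, with phenylalanine or tyrosine at position 12. Include eight native copies as the comparator. Express each in your mNG3K cells with a reference fluorophore, and compare green-to-reference ratios on the cytometer. Check high expressers under a microscope too, since total intensity will not reveal aggregates.

Run that pilot, then put the brightest clump-free variant that beats the native array into your donor.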